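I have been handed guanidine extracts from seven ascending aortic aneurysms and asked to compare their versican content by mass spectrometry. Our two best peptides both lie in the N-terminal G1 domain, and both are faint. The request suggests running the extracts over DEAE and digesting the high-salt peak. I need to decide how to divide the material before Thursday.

A hasty result would understate G1, probably giving weaker peaks than I have now. Aneurysmal wall can hold abundant cleaved G1, which lacks glycosaminoglycans and elutes early. Proteoglycans are enriched only about threefold overall, too little to repay that loss. I will therefore measure total extractable G1 in reserved, unfractionated extract. In the high-salt peak I will also try C-terminal G3 peptides, which tend to rise, and report each domain separately because summing can hide opposite changes. Evidence for individual peptides is thin, so I will first compare both preparations at equal peptide loading.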